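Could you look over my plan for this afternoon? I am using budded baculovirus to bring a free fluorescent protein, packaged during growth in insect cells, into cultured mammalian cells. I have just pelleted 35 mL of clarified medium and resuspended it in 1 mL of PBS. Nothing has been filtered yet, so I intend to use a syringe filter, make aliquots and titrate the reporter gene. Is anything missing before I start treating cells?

Leave out the syringe filter and aliquot aseptically, even though this batch was never filtered. Filtering a concentrate can remove much of its ability to deliver free protein while the titre hardly moves, so your planned check would miss the damage. Do not count on slow pressure or a low-binding membrane for protection. Culture a sample, and remake the batch if it is contaminated. Next time, put the dilute medium through 0.45 µm PVDF before pelleting. Accept each stock on the cargo fluorescence it gives cells after 4–8 hours.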